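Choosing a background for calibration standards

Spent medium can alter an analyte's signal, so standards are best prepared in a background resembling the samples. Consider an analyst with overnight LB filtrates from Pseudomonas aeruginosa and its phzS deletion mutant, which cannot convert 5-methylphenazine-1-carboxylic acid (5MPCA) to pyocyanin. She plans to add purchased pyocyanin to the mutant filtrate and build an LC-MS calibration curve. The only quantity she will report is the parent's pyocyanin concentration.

This mutant causes trouble when used to supply 5MPCA, which may barely accumulate. That job calls for E. coli expressing phzA-G, phzM and late-frameshifted phzS, grown under selection at 30 °C, with 5 mM dithiothreitol added to strengthen the filtrate's activity. Experience differs among laboratories, so anyone preparing it should check by LC-MS.

Here, however, the filtrate need only lack pyocyanin, and the mutant is a sound choice. Run an unspiked blank, prepare standards spanning the expected range, and read the parent's concentration from the curve.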